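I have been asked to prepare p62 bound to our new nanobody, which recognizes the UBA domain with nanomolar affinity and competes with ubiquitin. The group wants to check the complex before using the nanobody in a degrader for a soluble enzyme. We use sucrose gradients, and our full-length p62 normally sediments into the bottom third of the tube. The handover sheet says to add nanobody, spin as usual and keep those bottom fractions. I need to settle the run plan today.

Keeping only the bottom assumes that the nanobody just adds weight. But a UBA binder can dismantle p62 oligomers with PB1 untouched. On a column that means later elution, and in my gradient it means slower sedimentation. I could throw away the complex with the upper fractions.

I will spin wild-type p62, the assembly-defective K7A/D69A mutant and nanobody in separate tubes. Alongside them I will titrate nanobody into fixed p62, ending in excess over subunits with free nanobody far above the Kd. I will keep every fraction and the pellet, and look first at the mutant's position and just below it.

Full-length p62 moving upward would indicate disassembly, whereas fragments would suggest proteolysis and extra pellet would suggest precipitation. I will confirm by counting large particles in negative stain.

Disruption is known for only one nanobody, so ours needs its own test. If it does disrupt, our degrader may work only on cargo dense enough to cluster p62 itself. For the soluble enzyme, I would then ask for a binder that preserves oligomers.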